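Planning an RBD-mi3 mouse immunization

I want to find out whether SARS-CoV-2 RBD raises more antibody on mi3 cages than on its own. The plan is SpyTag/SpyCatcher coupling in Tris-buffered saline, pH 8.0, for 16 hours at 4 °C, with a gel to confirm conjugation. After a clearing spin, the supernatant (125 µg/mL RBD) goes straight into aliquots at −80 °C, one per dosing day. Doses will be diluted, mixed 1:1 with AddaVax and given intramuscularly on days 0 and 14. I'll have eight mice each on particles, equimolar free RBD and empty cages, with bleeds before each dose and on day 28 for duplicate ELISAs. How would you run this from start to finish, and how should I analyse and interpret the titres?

SpyCatcher fixes RBD covalently to a very stable cage, whose repeated display strongly activates B cells. Freezing could lower the dose if much of it aggregated, but the cage and the disulfide-bonded RBD are both robust, and your aliquots thaw only once, so your storage plan is fine.

Couple with a slight RBD excess, remove unbound RBD, confirm the gel shift and check endotoxin before aliquoting. Randomize the mice, then give each about 0.5 µg RBD in 50 µL, matching scaffold mass in the empty-cage group. Thaw and mix with AddaVax on each dosing day. Run blinded serial serum dilutions on spike or RBD lacking SpyTag, with a reference serum on every plate.

Average the duplicates and treat each mouse as one observation. Make day 28 your primary comparison, reporting geometric mean titres and their ratio with a confidence interval. Compare log titres by Welch's test, or use Mann–Whitney if several are undetectable. Expect particles to exceed free RBD, probably tenfold or more, with empty cages and prebleeds at background. That would show that coupling improves the binding-antibody response.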